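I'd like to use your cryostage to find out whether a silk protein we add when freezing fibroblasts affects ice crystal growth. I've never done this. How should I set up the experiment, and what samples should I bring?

Start with a splat assay, which measures inhibition of ice recrystallization. You drop about 10 µL from a meter or more onto a coverslip on metal chilled with dry ice, then transfer the wafer to the precooled stage. Hold it at −8 °C and photograph it between crossed polarizers at zero and 30 minutes. Smaller final grains than the control indicate inhibition.

Bring about 200 µL of each:

- Prepare silk in PBS at your working concentration and across a range, such as 0.1, 1 and 10 mg/mL.
- Include the identical buffer alone. Salt matters because pure water gives false positives.
- Use PVA at 1 mg/mL in PBS as a positive control, and albumin matched to the silk concentrations as an ordinary protein comparison.
- Add your freezing medium with and without silk, leaving out the cells for now.

Run three wafers per condition, photograph several fields with a scale bar, and treat each wafer as one replicate. Allow about 45 minutes each, so two to three days overall, starting with the controls and highest concentration.

If the silk looks inactive, repeat the medium pair with washed fibroblasts in both, at your freezing density, before ruling out inhibition. Cells can change how an additive affects ice growth, though this may not apply to silk.

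Medium containing 10% DMSO is substantially liquid at −8 °C, so those samples will probably need a colder hold. If the silk is too viscous to splat, sandwich 1 to 2 µL in 30% sucrose between coverslips, with matching controls. Bring it fresh and avoid vortexing, which can gel fibroin.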